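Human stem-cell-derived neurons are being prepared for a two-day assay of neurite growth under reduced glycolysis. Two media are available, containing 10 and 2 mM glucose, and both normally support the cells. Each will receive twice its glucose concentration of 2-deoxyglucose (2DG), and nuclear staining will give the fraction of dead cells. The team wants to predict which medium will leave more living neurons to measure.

Competitive uptake follows v = Vmax × G/(Km + G + Km × D/Ki), where G is glucose, D is 2DG, and Km and Ki are their half-saturation constants. Substituting D = 2G gives v = Vmax/(1 + 2Km/Ki + Km/G).

Because transporter Km is millimolar, dilution appreciably enlarges Km/G and lowers flux despite the unchanged ratio. If survival requires a minimum flux, which remains untested, 2 mM glucose could suffice alone yet fail with inhibitor. Therefore start at 10/20 mM and titrate both downward against glucose-matched mannitol controls, verifying survival and inhibition, since no dose is established for these cells.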